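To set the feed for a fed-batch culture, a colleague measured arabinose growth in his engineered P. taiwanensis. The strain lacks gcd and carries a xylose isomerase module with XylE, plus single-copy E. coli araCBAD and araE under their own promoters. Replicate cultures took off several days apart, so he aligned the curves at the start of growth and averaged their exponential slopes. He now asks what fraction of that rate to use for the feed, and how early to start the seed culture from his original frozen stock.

Neither setting can be chosen from these curves yet. Aligning them hid the uneven lags, which suggest that mutants grew in place of the original strain. A feed based on their rate could supply sugar much faster than cells from his stock can use it.

The likely burden is araE, which impairs arabinose growth in this host even at one copy with its own promoter. He should test that before adding uptake capacity or raising expression, because araCBAD alone supports good growth here.

He should retest colonies from separate late cultures and sequence their cassettes, looking for recurring stops or frameshifts. Meanwhile, he should rebuild the unevolved parent with araCBAD, omitting araE and its promoter. Not every laboratory sees the same effect, so he needs to compare independent clones of both designs on arabinose and glucose for up to a week.

If the rebuild matches the fast isolates in lag and rate, he can bank it, schedule the seed from its curves, and set the feed below its maximum growth rate. He should also check growth at the low sugar levels of fed-batch culture, where added transport might be needed.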